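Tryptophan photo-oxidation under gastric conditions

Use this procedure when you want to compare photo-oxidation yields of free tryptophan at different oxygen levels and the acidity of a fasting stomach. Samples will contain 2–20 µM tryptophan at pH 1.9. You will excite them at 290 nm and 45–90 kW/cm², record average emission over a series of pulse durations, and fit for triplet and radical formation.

Each point averages emission over a pulse, so it combines dimming from dark states with any simultaneous brightening. In HCl alone, brightening dominates from 0.5 to 10 µs and could obscure the triplet kinetics on which your yield depends.

1. Include 40 mM HEPES, then titrate to pH 1.9. This makes the brightening negligible, whereas trace buffer leaves it in place.

2. At the same pH and maximum irradiance, also scan an unbuffered sample and one with NaCl matching the HEPES sample's ionic strength. Proton transfer is the suspected cause, and this tests it. If salt works too, doubt that cause and use either additive.

3. If buffer must be minimal, model the ground and excited cation and zwitterion, because dark-state filling alone cannot reproduce the curve. Fix their lifetimes at 1 and 3 ns respectively, supply independently measured triplet rates, and omit the initial fast decay. Accept only fits without systematic residuals.

4. For routine runs, use 40 mM HEPES at every oxygen level so that the yields are comparable, and fit once you have confirmed that the curves no longer rise.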